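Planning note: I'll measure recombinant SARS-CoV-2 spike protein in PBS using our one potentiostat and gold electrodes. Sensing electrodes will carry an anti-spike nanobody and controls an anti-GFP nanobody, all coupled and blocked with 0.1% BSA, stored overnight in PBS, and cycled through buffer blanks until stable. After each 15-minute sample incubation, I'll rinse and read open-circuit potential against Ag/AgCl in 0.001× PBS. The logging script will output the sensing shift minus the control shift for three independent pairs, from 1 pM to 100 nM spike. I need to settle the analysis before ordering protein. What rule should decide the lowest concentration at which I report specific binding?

I first need to know what signal is plausible. In 0.001× PBS the Debye length is about 24 nm, so spike held by a 4 nm nanobody should escape complete screening. Delivery is more restrictive. In 15 unstirred minutes, spike diffuses roughly 0.2 mm, supplying about 10⁷ molecules per square centimetre at 1 pM. Guessing 20 charges per molecule and a capacitance of 3 µF per square centimetre, I get around 0.01 mV, rising to 1 mV at 100 pM. These are rough figures, but a shift of several millivolts at 1 pM would more likely be an artefact.

Loose BSA and settling of the coating could produce such shifts, but overnight storage and cycling to stability largely deal with them. Those final blanks also capture the noise from rinsing, the weakly buffered readout and reading electrodes in turn on one potentiostat, so I already have a suitable baseline.

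What blanks cannot show is the response to protein. At 100 nM, trimeric spike is about 50 µg/mL, enough for nonspecific adsorption to matter. The anti-GFP surface is a sensible control, but different nanobodies need not adsorb protein equally. If the sensor stays flat while the control falls by 5 mV, my script reports the same result as a 5 mV sensor rise. Likewise, two 20 mV background shifts differing by a tenth leave 2 mV, as large as a plausible real signal. Three pairs could reproduce either error, so the difference alone risks a false claim.

I'll therefore have the script retain both electrode shifts. I'll report specific binding from the lowest tested concentration at which, in all three pairs, both the sensing shift and the difference depart from their stable blank means by more than three standard deviations in the same direction, with the control moving less than half as much as the sensor. That fraction is a judgement I'm fixing in advance. The next higher concentration must pass too.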